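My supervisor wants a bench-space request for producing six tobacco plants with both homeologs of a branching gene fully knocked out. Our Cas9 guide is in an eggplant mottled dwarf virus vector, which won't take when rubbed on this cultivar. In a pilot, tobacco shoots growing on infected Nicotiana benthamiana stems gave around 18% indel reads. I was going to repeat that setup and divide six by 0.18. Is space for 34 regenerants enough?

**Best answer:** Rebuild the grafts with tobacco as the rootstock, and request room for about 60 regenerants. Join healthy N. benthamiana scions to decapitated tobacco that retains leaves and buds, allow seven days of healing, and then inoculate the scions. Although a tobacco tip seems the natural sink for virus, rootstocks tend to give about triple the editing. That rests on little replication, so sequence young, symptomatic rootstock leaves before committing the space.

Your division also treats indel reads as if they were knockout plants. Regeneration seems to favor uninfected cells, so the share of plants with any edit is only about half the leaf value. Your pilot tissue might give one edited plant in ten, and fewer complete knockouts.

Use this formula: regenerants required = plants wanted ÷ expected fraction of that kind. If rootstock leaves reach about 50% editing or better, a cautious allowance is one complete knockout in seven. Six therefore take 42 regenerants on average, and 60 provides a margin. Genotype every target copy, and confirm inheritance after selfing.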